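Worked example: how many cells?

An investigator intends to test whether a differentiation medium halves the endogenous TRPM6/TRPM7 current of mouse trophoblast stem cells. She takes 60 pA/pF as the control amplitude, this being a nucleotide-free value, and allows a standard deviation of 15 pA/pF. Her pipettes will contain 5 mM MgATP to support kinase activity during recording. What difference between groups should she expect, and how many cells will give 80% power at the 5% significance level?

She should expect a difference near 9 pA/pF. The tempting answer, 30, treats native channels as though they were the MgATP-insensitive heteromers overexpressed in HEK 293 cells. In trophoblast stem cells, TRPM6 merely shifts the IC50 from 1.5 to about 3.2 mM.

If block is complete at saturation, the surviving fraction is 1 / (1 + ([MgATP]/3.2)^1.8), with concentration in mM. At 5 mM this is about 0.3, so the control current becomes 18 pA/pF, and halving it removes 9.

Cells per group are roughly 16 × (standard deviation / difference)². With her assumed scatter, the requirement rises from about 4 to about 45. Scatter may shrink along with the current, however, so it must be measured too.

The curve describes a Cs-glutamate pipette solution containing 2.7 mM EDTA. She should first interleave a few cells at 0 and 5 mM calculated MgATP in that solution, reading at +80 mV after 400 seconds, and fit her own curve if the ratio is far from 0.3. She should then set the sample size from the mean and scatter in her final solution.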